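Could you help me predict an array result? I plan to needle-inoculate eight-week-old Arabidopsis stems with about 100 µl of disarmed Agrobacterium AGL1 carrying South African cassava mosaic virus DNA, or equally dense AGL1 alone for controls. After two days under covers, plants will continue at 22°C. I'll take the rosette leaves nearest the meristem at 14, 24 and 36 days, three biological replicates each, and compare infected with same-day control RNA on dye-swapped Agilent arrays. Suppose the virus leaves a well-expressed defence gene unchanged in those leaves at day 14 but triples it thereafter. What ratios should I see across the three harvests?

I start from what two-colour arrays were built for: comparable RNA samples in which most genes are unchanged, or changes roughly balance, so that normalisation finds the true baseline. Would infected leaves break that assumption? This DNA virus doesn't generally shut down host transcription, and its transcripts should be a small share of the RNA. Your plants will be about thirteen weeks old at the last harvest, so senescence could shift many genes, but same-day controls and the youngest rosette leaves limit that difference. Hiding a threefold rise would take a comparable shift in most transcripts of similar intensity, which I find unlikely.

I also wonder whether Agrobacterium could build up and induce defence genes itself. It is disarmed, delivered to the stem rather than the sampled leaves, and equally dense in the controls. To distort the ratio, it would have to colonise those leaves substantially and differently between groups. I would expect mostly local persistence and a shared response that cancels.

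I therefore expect infected-to-control ratios of about 1, 3 and 3 at days 14, 24 and 36, or log2 values of 0, 1.6 and 1.6. A well-expressed, unsaturated probe should show this with perhaps slight compression. The raw channel ratios will invert on swapped arrays and agree once reoriented.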